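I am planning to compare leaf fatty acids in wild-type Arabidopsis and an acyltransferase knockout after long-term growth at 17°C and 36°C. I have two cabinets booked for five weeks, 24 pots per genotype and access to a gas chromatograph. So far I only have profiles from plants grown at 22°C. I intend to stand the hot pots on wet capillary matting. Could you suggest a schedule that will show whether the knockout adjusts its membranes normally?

Build the schedule around keeping the hot cabinet at 80% relative humidity or above. Wet matting alone is no guarantee: in ordinary chamber air at 36°C, plants are likely to stall or die, apparently from excessive water loss, leaving you without acclimated leaves.

Before sowing, log temperature and humidity at leaf level with the heat on. Add vented covers or a humidifier as needed and check both again. Try some spare wild type too, because the threshold has not been mapped carefully.

Establish all seedlings at 17°C for seven days under continuous light at 120–150 µmol m⁻² s⁻¹. Move half to 36°C and keep them humid until harvest. About 40% humidity in the 17°C cabinet gives similar evaporative demand.

Collect expanded rosette leaves 25–30 days later and run their fatty acid methyl esters. Calculate the double bond index as Σ(mol% × number of double bonds)/100. Wild type should have kept making leaves, with an index near 2.4 in the cool cabinet and 1.5 in the hot one. Once that holds, compare the knockout's shift against it.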